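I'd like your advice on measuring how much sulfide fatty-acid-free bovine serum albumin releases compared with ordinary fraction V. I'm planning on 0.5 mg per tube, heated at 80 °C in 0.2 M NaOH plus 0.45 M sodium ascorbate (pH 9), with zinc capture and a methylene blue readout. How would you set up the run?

Leave out the ascorbate, switch to about 0.2 M trisodium phosphate, and add zinc acetate before heating. Albumin needs no reductant to release sulfide in hot alkali, and that much ascorbate in your NaOH digest sharply cuts recovery. It might lower the pH or interfere with recovering the sulfide, but removing it works in either case.

Phosphate offers a similar yield with closer replicates, while early zinc avoids losing around four-fifths of the reading. Give both albumin grades 45 minutes at 95 °C in capped tubes, then assay the washed precipitates.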